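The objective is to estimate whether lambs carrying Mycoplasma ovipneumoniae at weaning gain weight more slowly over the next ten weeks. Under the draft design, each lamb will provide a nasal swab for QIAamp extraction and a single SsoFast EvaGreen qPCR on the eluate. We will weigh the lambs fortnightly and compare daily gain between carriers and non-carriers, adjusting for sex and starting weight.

Carrier status here rests on undiluted nasal extract, which can inhibit this qPCR enough to hide most infections. Missed carriers would enter the comparison group and could mask a growth difference. The inhibitor's identity is unsettled, but the amendments help regardless. We will instead swab the nasopharynx and assay each extract undiluted and at 1:10, counting a correct melt peak in either well. Because some infections will still escape, negative extracts will undergo conventional 16S PCR, with products sequenced. We will fit the growth model only after adding sequence-confirmed positives to the carrier group.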